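How much can be left after a treatment meant to leave nothing? Heavily irradiated dry soil may still hold living Deinococcus. Once the soil is wetted, a few survivors can multiply, and their colonies may be credited to a bacterium that the experimenter added.

An enzyme deprived of one of three anchors for its iron-sulfur cluster may still work well after the cluster is chemically rebuilt. Surplus iron and sulfur probably load the damaged site, so a real anchor seems unnecessary. In each case, a later step enlarges what the treatment spared.

Worked case

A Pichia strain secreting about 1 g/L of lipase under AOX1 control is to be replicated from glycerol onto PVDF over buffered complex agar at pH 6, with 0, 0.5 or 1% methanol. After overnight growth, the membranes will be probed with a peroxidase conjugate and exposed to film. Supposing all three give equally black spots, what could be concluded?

Here too, something is suppressed without being removed, and a magnifying step follows that could make a remnant look complete. Uninduced expression takes the place of the survivors, and overnight capture and enzymatic detection take the place of regrowth. Concluding that methanol is unnecessary could sacrifice most of the yield.

Equal spots would not establish equal secretion. On colour-stained nitrocellulose, limited evidence indicates that a strong secretor can match its 1% signal with no methanol, probably through derepression and saturation. A visible response, near 0.05–0.2%, is known only for a weak secretor. PVDF and film are suspect until checked. Use an empty-vector strain as the negative, then run Western blots on serial dilutions of supernatants from density-matched cultures. If methanol raises output, the induced band should persist to a greater dilution.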